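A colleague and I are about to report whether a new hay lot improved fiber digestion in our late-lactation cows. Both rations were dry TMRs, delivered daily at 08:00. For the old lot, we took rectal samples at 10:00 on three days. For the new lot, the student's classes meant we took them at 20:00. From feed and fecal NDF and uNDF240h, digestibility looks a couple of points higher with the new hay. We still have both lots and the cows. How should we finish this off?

Reporting an improvement now could credit the hay with a difference produced by the clock. The old lot was sampled 2 hours after feeding, when fecal uNDF240h tends to be lowest, and the new lot at 12 hours, when it is near its peak. Because the marker varies proportionally more than fecal NDF, the first estimate is probably too low and the second too high. Each could be off by roughly one to three percentage points, enough to explain your whole difference. Three days at the same hour do not remove this.

1. Label the existing results with their hours since feeding and likely direction of bias. Do not subtract a correction, because the size of the bias in your cows is unknown.
2. Feed both lots again, allowing the cows to adapt to each ration, and keep delivery at 08:00.
3. Use one schedule for both rations. Collect at 20:00 and at the next 08:00 delivery for three days, so that the 12- and 24-hour values roughly offset each other. If classes allow only one collection, make it 16:00, at 8 hours.
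4. Sample each ration on collection days. Dry the feces and pool equal dry weights by cow, ration and hour.
5. Analyze NDF and uNDF240h on a dry matter basis, then apply digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].
6. Average the two times, and compare the hay lots within cows.
7. On each ration, sample several cows every 2–3 hours through day and night, and pool equal dry weights by cow. Revise the shortcut if its differences from those composites keep the same sign.

The recommended hours come from sparse evidence. Since the effect you are looking for is small, use full-day composites for every cow if you have the labor.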